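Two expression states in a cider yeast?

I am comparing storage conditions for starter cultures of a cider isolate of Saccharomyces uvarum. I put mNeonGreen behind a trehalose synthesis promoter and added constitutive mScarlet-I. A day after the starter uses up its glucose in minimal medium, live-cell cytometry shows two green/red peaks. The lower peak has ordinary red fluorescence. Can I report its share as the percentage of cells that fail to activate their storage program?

Best answer: Not yet, because equal promoter activity can give you both peaks. In S. cerevisiae, glucose exhaustion leaves a subset of cells strongly acidic. That dims mNeonGreen far more than mScarlet-I, even though the pKa values people usually quote look alike. Low green with ordinary red is just what you would expect.

Evidence for your species is thin, so take constitutive green and red strains through the same storage. If constitutive green also separates, your peaks cannot be assigned to the promoter.

The main fix is to make mScarlet-I the reporter and drop the second color from the calculation. Confirm that the new construct responds to a known inducer, exclude buds and doublets, and compute red height/FSC-H for each cell. FSC-H is forward-scatter height, a rough stand-in for size and general expression. In your red control, fluorescence should track FSC-H and the quotient should be unimodal.

You can also add pHluorin2 to the new strain, leaving out mNeonGreen. Low violet-excited/blue-excited emission identifies acidic cells, letting you ask whether their red/FSC-H really differs.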